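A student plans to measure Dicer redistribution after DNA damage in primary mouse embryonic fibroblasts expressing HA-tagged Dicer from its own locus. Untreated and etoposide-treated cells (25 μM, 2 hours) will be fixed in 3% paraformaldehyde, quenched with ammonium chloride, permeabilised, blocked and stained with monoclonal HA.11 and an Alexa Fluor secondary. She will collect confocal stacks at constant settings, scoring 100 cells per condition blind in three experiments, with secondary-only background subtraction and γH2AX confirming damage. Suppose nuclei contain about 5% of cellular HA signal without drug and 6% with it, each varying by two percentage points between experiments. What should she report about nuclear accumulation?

I'll start with the size of the change. It is one percentage point, against variation of two points between experiments. With three experiments treated as unpaired, and taking that variation as a standard deviation, the 95% interval on the difference is roughly four to five points either way. Pairing could narrow it, but as described, the increase is well within the noise.

Could HA.11 be binding something else in damaged nuclei? Secondary-only subtraction would not remove that, and untagged cells would be needed to measure it. But drug-induced cross-reactivity would add nuclear signal, and there is hardly any increase to explain. To conceal real accumulation, nonspecific staining would have to fall after etoposide by nearly as much as Dicer rose. That seems unlikely, and only about 5% of the signal is available to lose. Background or cytoplasmic light spilling into the nuclear outline could contribute to that baseline, so I would not call it proof of a resident nuclear pool.

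I also wonder whether the treatment could have missed a response. The γH2AX staining confirms damage, and two hours allows a reasonable interval for signalling and transport. Moving even a tenth of cellular Dicer into nuclei would roughly triple their signal, which she should see. A very small recruited pool or a response at another time could escape detection, but that only limits the scope of the claim.

I would have her report no detectable nuclear accumulation of HA-Dicer after two hours of 25 μM etoposide, despite confirmed DNA damage. The signal remained predominantly cytoplasmic, with about 5% nuclear in untreated cells and 6% in treated cells. She should show the individual experiments and the interval on the difference, note that a shift of a few points is not excluded, and avoid describing it as a 20% increase.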